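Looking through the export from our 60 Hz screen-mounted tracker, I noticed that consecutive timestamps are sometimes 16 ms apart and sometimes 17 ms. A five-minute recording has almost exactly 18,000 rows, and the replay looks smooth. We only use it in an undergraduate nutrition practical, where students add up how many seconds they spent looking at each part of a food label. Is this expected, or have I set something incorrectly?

This is expected, and nothing you describe suggests a wrong setting. At 60 Hz the tracker takes a sample every 16.67 ms. Your export reports whole milliseconds, so the timestamps run something like 0, 17, 33, 50, giving about two 17 ms gaps for every 16 ms one. Five minutes at 60 samples per second is 18,000 rows, just as you found.

For the practical, students can get their totals this way:

1. Keep the rows recorded while the label was on screen.
2. Leave out rows with missing or invalid gaze, since most trackers keep writing rows during blinks and glances away.
3. Count the rows falling within each part of the label and divide by 60. For example, 150 rows on the ingredients list is 2.5 seconds.

The totals will usually add up to a little less than the full viewing time, because of blinks and looks outside the marked areas.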